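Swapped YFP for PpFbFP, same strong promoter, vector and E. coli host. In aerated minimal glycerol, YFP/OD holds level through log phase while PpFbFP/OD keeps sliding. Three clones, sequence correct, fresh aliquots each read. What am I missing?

Most likely it's the reporter. Strongly expressed PpFbFP can lose signal per OD in minimal medium, especially glycerol, while the promoter stays steady. Degradation is partly responsible. You may also be outrunning the FMN supply, though that is unproven. YFP makes its own chromophore, whereas PpFbFP stays dark without flavin from the host. The other candidates are aggregation, then background subtraction, which matters more for this much dimmer reporter.

The simplest fix is to keep YFP for aerobic work. If you need a flavin reporter, use iLOV, since EcFbFP can slide too. Check that it follows YFP in your aerated glycerol medium before trusting its trends.

To find the cause, collect equal OD units in early, mid and late log, including an empty vector control. Read washed cells, since secreted flavins fluoresce in this channel, and run total and soluble protein on a gel or blot. A fading total band suggests turnover or reduced synthesis. A Lon deficient host such as BL21 may help if Lon is responsible. Steady soluble protein with falling fluorescence points to FMN. A shift out of the soluble fraction means aggregation, so try 25 to 30 °C.

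To test flavin loading, incubate cleared lysate with about 20 µM FMN for an hour on ice in the dark, then desalt, because free FMN fluoresces too. Look for a gain over mock treated lysate that the empty vector control lacks.

If you must keep PpFbFP, try five to tenfold lower expression, using less inducer or a weaker promoter, but recheck against YFP because the slide may persist. Adding riboflavin may do little, as E. coli imports it poorly without a transporter such as RibM.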